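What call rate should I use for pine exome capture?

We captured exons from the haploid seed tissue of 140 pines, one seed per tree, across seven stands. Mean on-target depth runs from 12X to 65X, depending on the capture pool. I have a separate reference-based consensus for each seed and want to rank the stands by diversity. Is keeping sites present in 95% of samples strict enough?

Most people would start by raising the call rate, but that preferentially deletes variable sites and leaves reference-like sequence. It can also disguise how weakly sequenced samples miss real differences.

Put your threshold on samples. Graph on-target depth against distance to the reference and to a fixed panel equally related to every stand, then retain seeds on the plateau. Accept missing calls, and calculate diversity as the average pairwise proportion of differences over jointly called bases, invariant ones included. For stands lacking two deep samples, report diversity relative to depth-matched seeds from one well-sampled stand, over identical targets.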